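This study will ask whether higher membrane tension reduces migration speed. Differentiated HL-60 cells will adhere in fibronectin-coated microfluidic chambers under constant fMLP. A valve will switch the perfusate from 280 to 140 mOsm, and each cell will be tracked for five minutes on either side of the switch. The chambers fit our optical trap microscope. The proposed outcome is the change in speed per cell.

Speed will be analyzed as a response to tension only after the stimulus is validated. In such cells, 140 mOsm preserves polarity without measurably increasing tether force, so unchanged speed would be uninformative. A switch to 70 mOsm increases force and eliminates polarity.

Since laboratories report differing responses, we will pull tethers with the trap before, directly after and five minutes after switches to 280, 140 and 70 mOsm. If only 70 works, we will test intermediate values. The primary analysis will use the mildest switch that raises force above the isotonic control.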